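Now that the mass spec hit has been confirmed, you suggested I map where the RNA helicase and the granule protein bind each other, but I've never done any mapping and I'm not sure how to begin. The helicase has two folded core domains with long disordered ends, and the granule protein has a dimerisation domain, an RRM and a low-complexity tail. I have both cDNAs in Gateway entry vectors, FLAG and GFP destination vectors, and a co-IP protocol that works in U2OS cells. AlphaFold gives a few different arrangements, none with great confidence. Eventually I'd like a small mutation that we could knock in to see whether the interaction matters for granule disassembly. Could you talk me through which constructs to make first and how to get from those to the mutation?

I'd start with a few domain-sized pieces of each protein, then narrow to a short stretch and finally to residues. Split the helicase into its N-terminal end, the two core domains together, and its C-terminal end, and also delete each end separately. For the granule protein, delete each of the three regions in turn. Cut in linkers, about five residues clear of the folded domains in the AlphaFold models. Inverse PCR on your entry clones will make all of these, but check the frame and stop codon.

Put GFP on the pieces, since it helps small ones express, and co-IP each against the full-length FLAG partner, alongside full-length and GFP-only controls. First, though, test the full-length pair with RNase A at about 100 µg/ml. If binding disappears, RNA may be bridging them, and you could end up mapping an RNA-binding surface. Also remember that pieces containing the dimerisation domain can bind indirectly through the endogenous granule protein, so confirm those in knockout cells or with purified proteins.

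You want a region that binds alone and whose deletion loses binding. My bet is a short motif in a helicase end docking onto a folded domain. Rerun AlphaFold with just the implicated pieces, which often improves confidence, and look for conserved patches. In a disordered region, make deletions of about 20 residues, then alanine blocks of three to five, then single changes. On a folded domain, try charge reversals at exposed, conserved positions. If binding fades gradually as you trim, the contacts are probably distributed, and a small deletion may be your best allele. If two separate pieces each bind, map and mutate each on its own, since either contact may keep the full-length co-IP positive after the other is lost.

Before knocking in, check that the full-length mutant has lost the interaction, expresses normally and retains RNA binding and ATPase activity or dimerisation, as appropriate. Then compare two or three homozygous clones with controls during recovery from arsenite (typically 0.5 mM for 30 to 60 minutes, if these are stress granules). Score assembly too, since smaller granules can clear sooner.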